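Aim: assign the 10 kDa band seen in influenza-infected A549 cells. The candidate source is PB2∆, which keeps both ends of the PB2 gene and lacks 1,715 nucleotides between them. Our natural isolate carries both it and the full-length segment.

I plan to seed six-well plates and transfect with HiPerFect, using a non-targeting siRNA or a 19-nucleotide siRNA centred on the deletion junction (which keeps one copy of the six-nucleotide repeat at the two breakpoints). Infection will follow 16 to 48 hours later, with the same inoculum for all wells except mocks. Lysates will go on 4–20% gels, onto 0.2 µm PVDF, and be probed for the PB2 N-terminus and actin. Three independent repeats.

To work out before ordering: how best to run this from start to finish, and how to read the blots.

Removing 1,715 nucleotides from roughly 2,340 leaves about 625, ample for the roughly 90 codons of a 10 kDa protein. Full-length PB2, near 86 kDa, will resolve on the same gel.

The main concern is silencing full-length PB2, which could lower the small band whatever its origin. Because of the repeat, a centred 19-mer matches each intact breakpoint over 12 or 13 nucleotides. One match includes the guide's seed and cleavage site, but efficient slicing generally needs pairing to about position 16, and seed-mediated repression within coding sequence is weak. The perfectly matched junction should therefore be strongly preferred, although chance matches beyond the repeat should be checked before ordering.

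Viral transcription might also outrun silencing. However, a day allows the siRNA to load, its activity lasts several days, and the protein only accumulates after infection. Encapsidated RNA is protected but mRNA is accessible, so substantial, incomplete knockdown is likely.

The design should work. Transfect at roughly 10–20 nM, infect 24 hours later, wash, and lyse at about 8 hours. Keep the dye front on the gel, transfer briefly, and image both PB2 bands without saturation. Add an NP probe, since actin reports only loading.

The likeliest result is a band absent from mocks and markedly weakened by the junction siRNA, with full-length PB2 and NP preserved, which assigns it to PB2∆. If all viral bands fall together, the assignment is unresolved and less siRNA should be tried. An unchanged band argues against PB2∆ only if its mRNA demonstrably fell.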